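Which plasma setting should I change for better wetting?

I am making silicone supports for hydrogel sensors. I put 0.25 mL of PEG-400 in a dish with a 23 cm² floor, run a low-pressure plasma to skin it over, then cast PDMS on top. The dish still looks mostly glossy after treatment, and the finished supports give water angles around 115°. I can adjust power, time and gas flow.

Most people would raise the power first, but your PEG is about 110 μm deep. Above roughly 50 μm the skin fails, probably because its wrinkles cannot settle on the floor. You need 20–30 μm.

Activate the dish with Ar/O2, weigh it, and flood it with about 2.3 g of PEG. Drain it upside down at about 35° under vacuum for an hour. Reweigh, adjusting the time until about 50–78 mg remains (2.2–3.4 mg/cm²). Then run your existing settings and cast once the skin comes out matte and closed.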